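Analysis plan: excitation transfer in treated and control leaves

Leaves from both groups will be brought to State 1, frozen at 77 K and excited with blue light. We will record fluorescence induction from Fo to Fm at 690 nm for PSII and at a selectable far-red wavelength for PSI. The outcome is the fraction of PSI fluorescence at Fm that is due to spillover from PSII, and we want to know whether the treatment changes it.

The far-red signal combines intrinsic PSI fluorescence, spillover and direct PSII emission. The last two both rise during induction, so direct emission counts as spillover unless corrected. A longer detection wavelength does not solve this. In State 1 cucumber, spinach and Alocasia leaves, Fv/Fm is lowest near 750 nm and climbs towards 780 nm, raising apparent spillover.

We will therefore first measure R = Fv/Fm in our own material at 690 nm and every 10 nm from 730 to 780 nm. The minimum will be our first choice of PSI channel, although it is not proven to be the purest.

Spillover will be calculated as S = [R(λ)/R690 − γ]/(1 − γ), where γ is the direct PSII share of Fm in that channel. This assumes purely PSII emission at 690 nm and constant intrinsic PSI fluorescence. We will tabulate S for γ from 0 to 0.20, a working range at 760 nm and not an upper bound.

A common γ cannot reorder the groups, so each will take its own. We will claim a treatment effect only if the difference survives this.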